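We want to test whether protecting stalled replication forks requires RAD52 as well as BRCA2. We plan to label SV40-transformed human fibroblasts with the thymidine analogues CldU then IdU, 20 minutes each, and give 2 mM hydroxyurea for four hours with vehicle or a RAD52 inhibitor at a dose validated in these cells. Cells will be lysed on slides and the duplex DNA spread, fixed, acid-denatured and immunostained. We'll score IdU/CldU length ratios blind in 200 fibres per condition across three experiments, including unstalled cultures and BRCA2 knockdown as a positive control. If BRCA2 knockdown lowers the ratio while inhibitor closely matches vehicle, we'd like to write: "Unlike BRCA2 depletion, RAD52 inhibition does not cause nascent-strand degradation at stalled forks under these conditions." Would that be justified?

Your sentence rests on a negative result, so it depends on what degradation the assay could miss. An ineffective inhibitor is unlikely given your validated dose. Adding it after labelling avoids effects on labelling speed, and the unstalled cultures supply a baseline. Blind scoring across three experiments should reveal substantial shortening, with BRCA2 knockdown showing that you can detect it.

But does losing nascent DNA always shorten a track? Each fork makes two daughter duplexes, one containing the nascent leading strand and the other the nascent lagging strand. Both carry CldU and IdU over the same interval. Lysis and spreading on a slide involve no thorough protein digestion, so the sisters can remain side by side and appear as one fibre. Acid denaturation comes after fixation and exposes the label without moving them apart.

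If both nascent strands are degraded, that fibre's IdU track shortens. If only one is degraded, its intact sister can still supply a full-length track, perhaps dimmer, but with a normal length ratio. Your BRCA2 control would show that you can detect loss from both strands without establishing sensitivity to loss from just one. Since the two arms of a fork differ in their ends and gaps, and RAD52 acts on single-stranded DNA, selective protection of one arm is a real possibility, though nothing here shows that it occurs. Scoring more fibres would not exclude it. That would take a method that resolves the sisters or measures each strand separately.

So the sentence would claim more than the result supports. Run the experiment as planned and, if it comes out as you describe, write: "Unlike BRCA2 depletion, RAD52 inhibition did not detectably shorten nascent DNA tracts at stalled forks in DNA spreads under these conditions; degradation confined to one nascent strand is not excluded."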